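Seeing few organoids in a gel dome, I'd have assumed that the culture was failing. With adrenal tumour cells, I'd have been wrong. They migrate, and the organoids grow outside the dome, where routine imaging and harvesting never reach them.

My other reading was on worm extracts. A clearing spin takes down membrane-bound proteins, in shares that can differ between genotypes, so redistribution masquerades as depletion. In both, the portion examined gets mistaken for the whole.

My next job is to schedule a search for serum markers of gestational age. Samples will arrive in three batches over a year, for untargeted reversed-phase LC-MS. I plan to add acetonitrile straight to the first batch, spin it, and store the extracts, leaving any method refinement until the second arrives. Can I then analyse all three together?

I too would be keeping one portion, and whatever partitions elsewhere would be missing from every later analysis. My extract is the dome or the cleared lysate, and my pellet probably holds protein-bound hydrophobic metabolites. The first batch would read weak and noisy. If I improved recovery later, the change could pass for biology. Nor can I inspect the whole, as those biologists can, since my column needs the protein gone.

So refinement must come first. Serum taken to 1% formic acid before acetonitrile gives more signal in both polarities, and better reproducibility mostly in positive mode. Less acid won't do, and stored extracts can't be fixed by acidifying them. I'll compare five pool replicates each way now, using 5.6 µL of 10% acid per 50 µL, then 220 µL of acetonitrile. If the gain holds, all three batches get that treatment.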